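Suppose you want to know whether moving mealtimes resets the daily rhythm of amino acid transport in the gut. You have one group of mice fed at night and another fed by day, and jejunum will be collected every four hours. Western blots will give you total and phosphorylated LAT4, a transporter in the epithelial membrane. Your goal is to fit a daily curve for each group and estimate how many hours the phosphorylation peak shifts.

Wash the intestine and release intact villi before you lyse anything. You will be tempted to scrape and freeze, because timing matters. But scraping probably breaks cells open among digestive proteases, and it can leave too little intact LAT4 to measure. No curve fitting will recover that peak.

So work at 0–4°C in calcium- and magnesium-free PBS, with protease and phosphatase inhibitors. Open the gut, wipe off the mucus, and shake short pieces through three washes. Rotate them in 2 mM EDTA for 30 minutes, then invert them in fresh PBS until villi come away. Pellet and rinse those, sonicate, clear the debris, and collect membranes at 100,000 × g for an hour. The value you fit for each mouse is (phospho-LAT4/actin)/(total LAT4/actin).

Does the rhythm survive the wait? Daily changes do remain detectable, although we don't know how much phosphorylation drifts, so keep processing times equal. The evidence against scraping is also limited and unquantified. Try your preparation on spare mice first, and look for full-length LAT4 without smaller fragments.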